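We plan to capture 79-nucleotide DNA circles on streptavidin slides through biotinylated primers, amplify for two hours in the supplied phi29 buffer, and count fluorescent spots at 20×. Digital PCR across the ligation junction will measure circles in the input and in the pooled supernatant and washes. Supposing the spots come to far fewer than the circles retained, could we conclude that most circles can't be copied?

Poor capture is the usual suspect, but your digital PCR already accounts for circles that never bind.

I would question the assumption that every product is visible. When a signal is grown against a surface, its shape affects whether it gets counted, because material spread thinly can sink into the background.

Your signal is a long DNA strand, and on streptavidin glass in ordinary buffer it spreads into a faint, irregular patch, probably by sticking as it grows. Dim patches are missed, while others have several peaks and are split. The count tends to fall short, so you could blame circles that were copied perfectly well.

Before concluding anything, include 15% PEG 4000 during amplification, using 15 µl of 50% stock per 50 µl reaction. This gives about one bright, round spot per captured circle, and works far better than compaction oligonucleotides. Then multiply mean spots per field by the ratio of well area to field area, and divide by the circles retained. The result should approach one, and only a persistent shortfall would justify investigating the templates.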